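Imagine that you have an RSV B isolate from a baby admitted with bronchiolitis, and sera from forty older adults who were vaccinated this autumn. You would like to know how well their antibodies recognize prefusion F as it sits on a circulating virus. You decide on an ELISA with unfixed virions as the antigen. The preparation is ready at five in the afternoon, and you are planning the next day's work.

The usual move is to coat now and refrigerate until morning, and it may cost you the antigen you care about. Many patient isolates are less stable at four degrees than at twenty. In a sensitive one, a day of cold strips away much of the prefusion signal without changing total F. Your vaccinees would probably look like poorer responders than they are.

Reschedule so that fresh virus goes onto the plate on assay day. Give it an hour or two in PBS at twenty degrees, then carry straight on, since the warmer temperature only slows the loss.

Those conditions are a starting point, as little is known about virions on plastic. Try both temperatures at time zero, your planned duration, twelve hours and twenty-four. Probe three wells with prefusion-specific AM22 and three with palivizumab, which sees both shapes. Subtract background and call the signals P and T. Now divide P by P plus T, and express that relative to time zero. Keep whichever condition retains most with adequate total signal, and run both antibodies on every plate.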